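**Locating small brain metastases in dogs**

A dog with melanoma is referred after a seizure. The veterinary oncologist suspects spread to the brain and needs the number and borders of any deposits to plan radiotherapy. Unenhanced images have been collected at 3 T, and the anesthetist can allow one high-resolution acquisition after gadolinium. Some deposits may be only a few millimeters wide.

Metastases enhance because contrast escapes through an abnormal barrier. During the scan, however, contrast also fills the bloodstream, and a vessel cut in cross-section can resemble a tiny tumor.

The appropriate sequence is T1-weighted 3D variable-flip-angle turbo spin echo, sold by Siemens as T1-SPACE. Flowing blood fades over its successive echoes, leaving stationary enhancement easier to recognize. With MPRAGE, a faint deposit may be lost amid gray-white contrast. Changing to FLASH reduces that camouflage but preserves the confusing vascular dots.

Load the manufacturer's T1 protocol, with TR near 700 ms, TE near 6.4 ms and submillimeter isotropic voxels. Administer 0.1 mmol/kg gadolinium and scan after a standardized delay. Align the result with the unenhanced anatomy, make sure the major vessels are dark, and contour each focus. Follow it through three planes, since slowly draining veins and normal choroid plexus can also appear bright.

These settings come from macaque imaging, and the benefit differs among centers. A clinic should check it against post-contrast gradient echo in early patients whose anesthesia permits both.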